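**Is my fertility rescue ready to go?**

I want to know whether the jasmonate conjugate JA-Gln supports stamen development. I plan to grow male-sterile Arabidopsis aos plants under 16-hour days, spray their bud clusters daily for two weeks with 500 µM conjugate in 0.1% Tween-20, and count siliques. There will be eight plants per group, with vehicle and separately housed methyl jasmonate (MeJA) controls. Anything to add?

**Best answer**

Your compound lands on the outside of a closed structure and has to act in the middle. When surrounding tissue holds a reagent back, the result looks negative whatever the target would have done, and a control with an easier route won't warn you. Embryologists risk this when they stain RNA in whole mouse embryos. The limbs light up while faint expression in the dense jaw goes unseen, possibly because the probes enter it poorly.

Your anthers respond while the buds are still shut. MeJA is volatile, whereas a polar conjugate probably struggles to get in, so you could dismiss an active molecule. In fact, although sprayed MeJA rescues reliably, free jasmonic acid works poorly and JA-Ile, the active hormone itself, essentially fails.

So run a pilot first, spraying at least six plants each with vehicle, 440 µM MeJA or 500 µM JA-Ile daily for two weeks. Expect JA-Ile to fail. If it does, try application inside the buds, which is reasonable but untested. Don't accept conjugate or metabolites in whole-flower extracts as proof of delivery. Test JA-Gln once JA-Ile rescues reproducibly, applying both identically.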